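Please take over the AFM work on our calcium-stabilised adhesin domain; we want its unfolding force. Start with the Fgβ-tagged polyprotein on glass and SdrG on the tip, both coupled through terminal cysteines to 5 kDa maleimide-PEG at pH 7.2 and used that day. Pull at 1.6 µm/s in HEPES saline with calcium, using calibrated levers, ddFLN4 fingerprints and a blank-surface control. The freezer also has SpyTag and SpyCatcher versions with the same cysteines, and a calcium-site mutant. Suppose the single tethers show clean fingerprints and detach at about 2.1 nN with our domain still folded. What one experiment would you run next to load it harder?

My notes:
A detachment at 2.1 nN tells me that something in the chain gave way before our domain did. That is about where I expect SdrG to release Fgβ at this speed, so the covalent Spy pair is tempting. Clean fingerprints only establish a single tether, though. They don't identify what broke, and a stronger handle helps only if everything else holds.

Could I just pull faster? Rupture force would rise modestly, but so would the domain's unfolding force, and I have no reason to expect their order to reverse. The calcium-site mutant would probably unfold within reach, which would be useful for assigning the contour length later. It cannot give me the force for the intact domain.

That leaves the attachments, which the Spy constructs share. Coupled at pH 7.2 and used the same day, most cysteine adducts will still be closed thiosuccinimide rings. Those can come apart by reverse Michael reaction, and I can't assume they survive nanonewton loads. Hydrolysis opens the ring and gives a more stable thioether. Tension may open some rings during a pull, but I would be relying on that happening before cleavage at both ends. Swapping handles alone could therefore return much the same ceiling. Opening the rings alone would leave me limited by SdrG.

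A covalent handle also changes how the session goes. Every successful tether ends in a broken bond and spends a SpyCatcher, so the tip will gradually go dead. That costs throughput, but I need only enough good traces to locate the unfolding force.

I'll run the SpyTag and SpyCatcher versions with both anchors deliberately ring-opened after coupling, overnight near pH 8.5 to 9 with calcium present, then pull in the original buffer at 1.6 µm/s. I'll prepare several tips and require normal ddFLN4 fingerprints after treatment. I'm fairly confident this removes two weak links, but much less sure the domain will unfold before the silane attachment fails.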